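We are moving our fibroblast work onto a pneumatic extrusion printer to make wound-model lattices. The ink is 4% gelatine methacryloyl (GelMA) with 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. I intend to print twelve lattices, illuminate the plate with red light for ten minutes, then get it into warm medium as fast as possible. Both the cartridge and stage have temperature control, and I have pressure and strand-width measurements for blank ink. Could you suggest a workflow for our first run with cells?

A briefly cured strand can still contain most of its DMA unreacted, and that monomer's toxicity rises steeply with temperature. Hurrying into warm medium therefore warms your cells before the DMA has left.

Add freshly harvested cells to ink cooled as far as handling permits, then print and illuminate at about 4 °C. Keep the plate there through two ten-minute washes, using roughly 3 mL of chilled medium per 50 µL printed. Change the medium once more before it goes into the incubator.

Recalibrate with blank ink first, because cold GelMA is harder to extrude. Dropping to 3% lowers the pressure but slows curing, as does the cold itself. A blank lattice should stay intact for an hour at 37 °C.

Your first lattice will wait longer than your twelfth, and chilling before curing stiffens some GelMA inks. Print small, identically timed batches and measure their stiffness.

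Evidence for the protection is limited to one fibroblast line and chemistry, so compare viability with room-temperature prints on days 0, 1 and 7.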